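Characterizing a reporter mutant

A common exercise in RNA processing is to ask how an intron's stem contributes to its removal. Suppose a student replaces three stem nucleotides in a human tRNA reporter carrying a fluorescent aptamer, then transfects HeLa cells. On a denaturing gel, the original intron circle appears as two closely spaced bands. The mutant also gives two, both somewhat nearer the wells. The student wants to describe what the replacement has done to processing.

Sequence the splice junctions before interpreting any of the four bands. Excise each band, reverse transcribe its RNA, and amplify across the junction with divergent primers. Align the reads with the precursor of the same construct. A changed boundary appears as retained exon sequence or missing intron sequence. Identical junctions argue that the cuts stayed put, regardless of band position.

Reading the gel as a ruler fails because circles can preserve structure under denaturing conditions. The three new nucleotides lie within the circle and may change its shape, while the endonuclease, which is thought to measure largely from the tRNA body, may cut where it always did. Likewise, two bands need not represent two splice sites.

Without sequences, the student can report the pattern but should leave its cause open and make no suggestion of altered cleavage. With matching sequences, conformation and base modification become the leading candidates, although neither is thereby proved. The evidence for such shifts is narrow and sets no limit on their size, so each new shifted mutant needs its own junction analysis.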